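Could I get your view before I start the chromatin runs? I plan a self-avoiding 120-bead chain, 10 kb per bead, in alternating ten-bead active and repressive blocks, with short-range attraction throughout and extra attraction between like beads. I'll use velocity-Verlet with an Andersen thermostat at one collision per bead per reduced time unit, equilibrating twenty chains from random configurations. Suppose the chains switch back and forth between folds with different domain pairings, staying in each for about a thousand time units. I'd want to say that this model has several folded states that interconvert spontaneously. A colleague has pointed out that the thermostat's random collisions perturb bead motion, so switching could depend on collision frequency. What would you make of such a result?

Consider what the chain experiences. About once per time unit, each bead has its velocity redrawn from the thermal distribution, while its position and contacts remain intact. During one residence in a fold, each bead receives roughly a thousand such kicks. These represent the heat bath, and occasionally the resulting fluctuations loosen one domain pairing and allow another.

Collision frequency can affect how soon that happens, since frequent kicks slow diffusion and rare ones slow energy exchange. Changing it tenfold could plausibly change residence times severalfold. To undermine the claim, however, the thermostat would have to create the states or drive the chain out of equilibrium. With a stable timestep, Andersen dynamics samples the canonical distribution, so the free-energy basins and their populations are independent of collision frequency.

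Another question is whether the chain is still settling from its random start when measured. Whole-chain relaxation could take roughly hundreds of time units, so early folds may be transient. Settling would produce a drift towards favoured pairings, though, whereas these chains repeatedly return to earlier folds. Local rearrangements within a ten-bead block should also be far faster than the residence time, which supports treating the folds as distinct states.

The proposed statement would therefore be justified: at this temperature and these interaction strengths, the model has several metastable folds that interconvert spontaneously through thermal fluctuations. The runs can proceed as planned. The thousand-unit residence time should be reported as specific to the chosen dynamics, and a collision-frequency scan is needed only for stronger claims about rates.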